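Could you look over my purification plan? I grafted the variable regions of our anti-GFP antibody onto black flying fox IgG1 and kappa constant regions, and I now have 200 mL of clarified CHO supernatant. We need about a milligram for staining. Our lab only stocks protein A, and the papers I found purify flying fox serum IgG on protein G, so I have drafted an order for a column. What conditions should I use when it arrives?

Your antibody is a single subclass, IgG1, whereas those papers describe whole serum. Serum preferences need not transfer, and recombinant black flying fox IgG1 purifies as functional antibody on either resin. A mixture of subclasses in serum might explain the difference, though that is untested. Hold the order and use your protein A.

Load the supernatant below the column's capacity, saving some load and all the flow-through. Wash with 25 mM Tris, 25 mM NaCl, pH 7.4. Elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, neutralise promptly and exchange into PBS. Protein G would typically need a harsher elution, around pH 2.7.

Equal yield on the two resins is not established, so compare load, flow-through and eluate. Follow the heavy chain, because surplus free light chain passes through even when capture is good. Order protein G only if substantial intact antibody remains unbound.

Before staining, look for reducing-gel bands near 50 and 25 kDa, and confirm GFP binding with a secondary that you know recognises your construct.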